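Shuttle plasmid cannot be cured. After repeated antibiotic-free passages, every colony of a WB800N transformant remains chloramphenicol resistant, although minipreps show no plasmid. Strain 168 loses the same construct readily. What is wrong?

The resistance is most likely coming from the chromosome, and the free plasmid may already be gone. Unlike 168, WB800 and WB800N carry a pBR322-derived plasmid integrated at ispA, containing bla, the ColE1 origin, much of tetA, and cat. WB800N should be sensitive because a neomycin marker disrupts cat, but recombination at any shared sequence can integrate your plasmid, and a homologous cat gene can restore the chromosomal copy. Alternatively, your host stock was resistant all along, for example because it is really WB800. Persistent free plasmid is less likely, although Bacillus minipreps can miss it, particularly without lysozyme.

Streak the untransformed host, several passaged isolates and plain 168 on fresh chloramphenicol at 5 µg/mL and, separately, neomycin at 10 µg/mL. Meanwhile, prepare total DNA from each and run PCRs for the plasmid's Bacillus replicon and insert, with a chromosomal gene as a template control. Avoid bla and ColE1 primers, which should amplify even from untransformed WB800N.

If the untransformed host grows on chloramphenicol, the stock is the explanation, and neomycin sensitivity points to WB800. If only the passaged isolates grow and both plasmid PCRs are negative, they have probably restored cat, which loss of neomycin resistance would support. In either case, PCR-negative isolates are cured and usable unless you need chloramphenicol selection again.

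If the plasmid PCRs are positive, transform E. coli with a lysozyme-treated miniprep. Recovering plenty of intact plasmid suggests that it is still replicating, so try passages at 42 to 45 °C and screen about 100 colonies. Recovering little or none suggests integration, which you can confirm by junction PCR or genome sequencing with de novo assembly. Further passaging of an integrant is rarely worth the time.

If you have to rebuild, use a host without vector remnants, such as KO7, deleting wprA too if you need all eight protease deletions. If you must keep WB800N, start from a verified chloramphenicol-sensitive, neomycin-resistant colony and use a vector with no cat sequence, ideally with a temperature-sensitive origin. Its E. coli backbone can still recombine, so confirm free plasmid by miniprep and digest. Spectinomycin or erythromycin would suit, but avoid kanamycin because the neomycin marker can give cross-resistance.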